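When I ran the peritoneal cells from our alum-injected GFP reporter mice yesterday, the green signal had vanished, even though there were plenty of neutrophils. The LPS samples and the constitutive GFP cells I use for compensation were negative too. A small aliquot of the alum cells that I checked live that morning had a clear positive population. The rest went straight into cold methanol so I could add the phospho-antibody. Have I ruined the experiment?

You have probably lost the GFP readout in those tubes, but the phospho data may still be usable. Methanol denatures GFP, and without prior crosslinking, soluble GFP can also wash out. Your positive live aliquot and negative constitutive control both point to the processing.

If any cells remain, wash them into PBS with 1% BSA and try a bright conjugated polyclonal anti-GFP antibody, which can recognize denatured protein. Test the methanol-treated constitutive cells against similarly treated GFP-negative cells first. If they don't separate, rescue is unlikely. Trust the phospho stain only if LPS gives the expected shift over untreated cells.

Next time, stain with a fixable viability dye if timing permits, then fix promptly in 2 to 4% methanol-free formaldehyde for 10 to 15 minutes at room temperature. Wash, add ice-cold 90% methanol while mixing, and leave on ice for 30 minutes. GFP may still dim, so include anti-GFP. Alternatively, follow fixation with 0.1% Triton X-100, which preserves fluorescence better, although phospho-STATs generally need methanol.

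Before using more mice, compare constitutive cells live, after fixation and after permeabilization, and check your neutrophil markers on spare cells, since methanol damages some epitopes as well as PE and APC. If no condition suits both signals, split each lavage into a live GFP tube and a fixed phospho tube.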